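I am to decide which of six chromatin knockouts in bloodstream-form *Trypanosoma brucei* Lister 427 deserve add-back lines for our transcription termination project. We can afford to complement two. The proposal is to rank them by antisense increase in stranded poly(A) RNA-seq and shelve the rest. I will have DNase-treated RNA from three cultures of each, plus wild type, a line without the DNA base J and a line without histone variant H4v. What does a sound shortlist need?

My shortlist can only include defects that the libraries can see. In this strain and stage, poly(A) selection shows antisense peaks near termination sites after J loss, yet misses the near doubling across whole transcription units after H4v loss. With rRNA depletion it is the other way round. If one of my six behaves like the H4v line, the proposed ranking would send it to the freezer.

So I need to divide every RNA sample between stranded poly(A) and stranded depleted libraries, with the J and H4v lines as positive controls. That doubles the libraries, but months of cloning rest on them.

I'll count each strand in 5 kb windows at 1 kb steps, taking antisense as opposite to the unit's direction. After scaling to reads per million mapped reads, I'll divide each knockout by wild type from the same preparation. Local peaks and broad rises get separate scores, judged against the spread among cultures.

These scores describe accumulated RNA, so any later claim of readthrough will need nascent RNA. I'll order both library sets and choose the two add-backs once I have both profiles.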